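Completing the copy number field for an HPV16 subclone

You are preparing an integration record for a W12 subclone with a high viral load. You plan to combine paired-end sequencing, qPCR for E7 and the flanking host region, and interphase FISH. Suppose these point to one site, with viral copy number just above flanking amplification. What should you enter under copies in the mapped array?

Entering the total could greatly overstate the array. Most copies can lie in virus-only tandem arrays even when viral copy number barely exceeds flanking amplification, and one breakpoint pair with one prominent focus does not exclude them.

To identify the arrangements, perform fiber-FISH with 200 ng of 8 kb viral probe and 620 ng of 25 kb flanking probe per 20 µL. Counterstain, and keep virus-positive fibers that lack the flanking color. Alternating arrays appear as spaced viral signals, and virus-only arrays as long continuous ones. Do not convert fiber frequencies into copies.

To obtain the entry, probe a Southern blot of the sequenced passage with full-length viral DNA, alongside a diluted viral standard. Use a non-cutter to reveal episomes and, separately, a single-cutter. If a predicted junction band falls near 8 kb, change enzymes, because head-to-tail repeats and episomes run there.

If junction bands hold almost all the signal, enter nearly all copies. Otherwise, scale the total by their share, mark it as an approximate culture average, and record the rest as unplaced.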